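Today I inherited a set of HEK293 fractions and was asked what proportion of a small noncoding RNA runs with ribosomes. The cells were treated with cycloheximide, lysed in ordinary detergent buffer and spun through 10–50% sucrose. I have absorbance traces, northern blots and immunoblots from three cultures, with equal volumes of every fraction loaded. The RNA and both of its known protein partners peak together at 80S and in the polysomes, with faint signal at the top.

The usual approach is to read the distribution straight from the native gradient, and its flaw is that a fragile complex can fall apart on the way. The RNA then collects in light fractions, separated from its partners, even under a beautiful trace. That pattern would have me titrating formaldehyde up to about 2% or beyond and sonicating the fixed cells.

My blots show the RNA deep in the gradient alongside both partners, however, with little left at the top. This complex survives the preparation. Cross-linking would only broaden the peaks, hinder lysis and risk attaching bystanders, so I will use the fractions I have.

I will locate 40S, 60S, 80S and polysomes from the traces and rRNAs, check that the northern bands are unsaturated, and subtract background. For each culture, I will add the signal from 40S downward and divide by the sum over all fractions. I will then report the three values and their mean as the proportion comigrating with ribosomal particles under native conditions, with the partner blots shown underneath.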